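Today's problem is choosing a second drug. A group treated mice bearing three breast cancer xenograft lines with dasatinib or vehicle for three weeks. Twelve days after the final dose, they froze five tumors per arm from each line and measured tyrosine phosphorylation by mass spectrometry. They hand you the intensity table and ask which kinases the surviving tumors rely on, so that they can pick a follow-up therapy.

Before you rank anything, ask what the first drug left behind. Dasatinib leaves plasma within hours, yet after weeks of dosing, its targets can stay underphosphorylated for one to three weeks. If you read these tumors as recovered, you may cross Src off your list for the wrong reason.

Correct loading with the channel medians of the immunoprecipitation supernatant, because centering the phosphopeptides could hide a broad fall. Within each line, compute log2(treated intensity / mean vehicle intensity) for every site. Test across lines with Benjamini–Hochberg correction, and check that they agree in direction. Now see whether Src family kinases, substrates such as CDCP1, and other targets such as DDR1 are down together. If they are, mark that group as a probable footprint of treatment. It can appear even in regrowing tumors, so it cannot tell you what drives growth.

For leads on dependence, run kinase enrichment on sites more than 1.5-fold above the cohort mean in each line's vehicle tumors. Evidence for both this approach and the duration of suppression is thin, so test your candidates and collect later samples before committing.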